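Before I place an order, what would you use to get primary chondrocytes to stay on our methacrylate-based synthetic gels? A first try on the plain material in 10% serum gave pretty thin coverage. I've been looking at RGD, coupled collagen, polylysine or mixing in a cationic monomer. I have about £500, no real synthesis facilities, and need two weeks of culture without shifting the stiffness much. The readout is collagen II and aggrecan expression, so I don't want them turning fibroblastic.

I would use a modest amount of RGD, bought ready-made as acrylate-PEG-RGD or a methacrylated peptide. It copolymerises into your existing mix without any synthesis, stays put for two weeks, and changes stiffness little at these levels. Compare 0.5, 1 and 2 mM, and take the lowest that retains the cells, because strong spreading encourages dedifferentiation. A small pack should be within budget, but get a quote and calculate your needs first: a 4 kDa conjugate takes 4 mg per mL of precursor at 1 mM. Thin gels make it go much further.

If your first gels were only rinsed, try cleaning them further before you order, since leftover monomer, free polymer or solvent may hinder attachment. Dialyse a few plain discs for several days in plenty of water, changed daily. Give these and some rinse-only discs an hour in 70% ethanol, three sterile PBS washes and an hour in medium at 37 °C, then seed side by side and compare at days 3 and 7. Your material may well still need a ligand, but if coverage recovers and stiffness holds, you could do without.

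Coupled collagen is my second choice of ligand, and the better one if the gels are already cast or the peptide is too expensive. Activate the surface with 0.5 to 1 mg/mL sulfo-SANPAH under 365 nm light for about 10 minutes, rinse, and add 50 to 100 µg/mL collagen II overnight at 4 °C. This suits qPCR, but the coating can confound collagen II staining. I would skip polylysine, which can wash off, and cationic monomers, which can alter swelling and be toxic.

Cell handling will matter at least as much as the ligand. Use freshly isolated or first-passage cells and seed densely, at around 100,000 to 200,000 per square centimetre. Wash the gels for several days to remove residues, seed in a small drop, and wait two to three hours before topping up. Chondrocytes attach slowly, so leave the first medium change for 48 hours. Then switch to low-serum or serum-free medium with ITS, 50 µg/mL ascorbate-2-phosphate and, if the budget allows, 10 ng/mL TGF-β3.

Run a one-week pilot with a plain gel control washed the same way, checking that stiffness holds at the highest RGD dose. Measure collagen I alongside collagen II and aggrecan, and save day-zero RNA as your baseline. If the cells turn fibroblastic at every dose that retains them, move to encapsulation, using alginate if your own precursors aren't cell compatible.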